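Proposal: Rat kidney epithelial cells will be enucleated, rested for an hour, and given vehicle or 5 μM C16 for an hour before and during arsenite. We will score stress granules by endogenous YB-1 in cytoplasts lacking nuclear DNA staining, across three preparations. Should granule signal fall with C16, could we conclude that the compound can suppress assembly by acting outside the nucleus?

Review: Inferring where a drug acts from the loss of a response is often risky, since an action elsewhere can produce the same loss. In intact cells, this C16 treatment suppresses granules without lowering eIF2α phosphorylation, and it brings HuR and TIA-1 out of the nucleus. Those proteins may keep mRNA soluble, so an apparently cytoplasmic effect could have a nuclear origin.

That route needs a nucleus to supply the proteins when the drug arrives. Yours are removed beforehand, in both arms, and cytoplasts normally remain able to form granules. Relocation from the nucleus therefore could not explain a difference.

The outcome is open, but a reproducible fall would support your conclusion, which concerns the site of action and names no kinase. I recommend running the comparison as written.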